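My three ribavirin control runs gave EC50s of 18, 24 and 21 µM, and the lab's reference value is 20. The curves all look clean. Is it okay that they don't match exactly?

Yes, that is very good agreement. Your three runs average 21 µM against a reference of 20, with a coefficient of variation of about 14%. Cell-based antiviral EC50s commonly vary twofold between runs because of small differences in cell density, inoculum and pipetting, so you have nothing to troubleshoot or repeat.

Report the result as 21 ± 3 µM (mean ± SD, three runs) and go ahead with your test compounds, keeping ribavirin in each run. Unless your lab has its own acceptance limits, about 10 to 40 µM is a reasonable working range. Log each value with the cell passage and virus lot, so that any steady drift is easy to spot.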